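Three hours with the cytokine IL-23 changes the verdict on certain mouse gut T cells, I read. Given standard stimulation alone, they make hardly any of the immune signal interferon-γ, but primed first, they clearly can. My general note is that I can't judge a cell's capabilities without the cue that engages them.

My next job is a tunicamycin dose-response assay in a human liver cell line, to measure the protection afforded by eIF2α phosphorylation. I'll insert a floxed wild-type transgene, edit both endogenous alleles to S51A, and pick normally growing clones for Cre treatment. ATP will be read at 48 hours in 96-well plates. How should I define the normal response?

Picking clones by routine growth leaves out the cue, just as unprimed stimulation does. Mine is endoplasmic reticulum stress, though it might uncover a weakness where IL-23 uncovers an ability. Undeleted clones could be oversensitive already, shrinking the protection I'd measure.

That's only a suspicion for this line, but healthy rescued S51A mice can die from such stress. Their ninefold liver mRNA buys just 1.4-fold protein, which is probably insufficient.

I'll regard undeleted homozygous clones as possible partial loss-of-function mutants. In place of the heterozygous littermates I'd use for mice, I'll keep transgenic sister clones retaining an endogenous wild-type allele. These will define normal, and I'll compare protein, phosphorylation, CHOP and viability against them across the full 48 hours.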